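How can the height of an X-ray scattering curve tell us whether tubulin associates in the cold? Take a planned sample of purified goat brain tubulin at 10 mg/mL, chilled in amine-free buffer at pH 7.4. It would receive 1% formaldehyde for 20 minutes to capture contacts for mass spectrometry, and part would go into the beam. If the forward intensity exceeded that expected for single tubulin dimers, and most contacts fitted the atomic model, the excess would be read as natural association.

Begin with one particle. At zero angle, its scattered waves add in phase, so the amplitude is proportional to its mass M and the intensity to M². For independent particles, with Nᵢ of mass Mᵢ per unit volume, the forward intensity is I(0) = KΣNᵢMᵢ², where K is a calibration constant.

Divide by the mass concentration, c = ΣNᵢMᵢ. Then I(0)/(Kc) = ΣwᵢMᵢ, where wᵢ is each species' mass fraction. If a fraction f of the tubulin occupies clusters of n dimers, the apparent mass exceeds the dimer mass by the factor 1 + f(n − 1). As a matter of arithmetic, putting a tenth of the protein into clusters of eleven doubles the signal.

Nothing in this expression says when the clusters formed. In purified tubulin, 1% formaldehyde creates aggregates within ten minutes, so the plan cannot distinguish natural association from its own handiwork. A cross-link reports only that two residues were close, and neighbors within a dimer can remain neighbors inside a clump. Mostly plausible contacts therefore cannot settle the matter.

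What is needed is a treatment for which the treated curve divided by the untreated curve stays at one.

1. Reserve untreated tubulin at the same concentration and temperature.
2. Add freshly dissolved bis(sulfosuccinimidyl)suberate, the cross-linker BS³, to the rest at 10 mM. Scattering from 10 mg/mL tubulin stays essentially constant for an hour at that dose.
3. Quench before the hour is up with 20 mM Tris-HCl, pH 8.
4. Measure both samples, subtract their buffers, and divide the curves. A ratio climbing above one at scattering vectors below about 0.5 nm⁻¹ reveals added aggregation.

Where formaldehyde is obligatory, use 0.1% and stop by 20 minutes, because longer incubation alters tubulin even at that dose. Expect severalfold fewer identified links than at 1%.

For this experiment, estimate association from the untreated curve and map contacts in the BS³ sample that matches it.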